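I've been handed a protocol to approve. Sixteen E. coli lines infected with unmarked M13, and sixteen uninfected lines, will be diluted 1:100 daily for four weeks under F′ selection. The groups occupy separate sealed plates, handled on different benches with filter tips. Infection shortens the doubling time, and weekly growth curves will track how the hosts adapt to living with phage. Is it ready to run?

Phage straying into the controls is the obvious hazard, but separate plates, benches and filter tips are reasonable protection. What bothers me is that the treatment is applied once and assumed to copy itself thereafter. A heritable treatment can fade if some offspring fail to receive it and nothing removes them, while the label on the plate stays the same.

Our selection holds F′ in the cells, but doesn't require M13. Established infections drop to roughly 5–15 phage genomes per cell, which probably lets phage-free daughters arise, though I can't rule out resistance as another route to loss. My two groups could both end up without phage, and I would underestimate what prolonged infection does.

It isn't ready, then. M13 can be lost from most populations on this schedule, even though it helps growth at first and its receptor plasmid is kept. I'll write in about 1% uninfected ancestor at each transfer, which can sustain it. That means a fresh overnight culture from the freezer for every day, diluted 1:100, with 2 µl going into 196 µl of medium alongside 2 µl of the evolving line. I'll adjust the dilution if the undiluted densities differ. The controls get the same, since this also brings in ancestral genes.

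Short doubling times can survive the loss of phage, so I need a direct test too. Every five passages and on the final day, I'll spot filtrate from all 32 lines on overlays of susceptible ancestor, and run phage PCR on any infected line that comes up blank.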